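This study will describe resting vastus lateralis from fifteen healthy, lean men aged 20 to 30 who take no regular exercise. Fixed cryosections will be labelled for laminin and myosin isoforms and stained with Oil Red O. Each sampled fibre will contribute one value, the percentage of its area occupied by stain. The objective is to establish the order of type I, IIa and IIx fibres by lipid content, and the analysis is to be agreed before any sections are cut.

The choice of dye was reviewed against the objective. Oil Red O is insufficient by itself for claims about peripheral storage or use, since it locates more lipid at the fibre edge than BODIPY 493/503 and may show no clear central depletion where BODIPY does. Such questions call for BODIPY. The present outcome is a ranking based on whole fibres, for which the two dyes agree, so no second stain is required.

At least 13 fibres of each type will be sought per biopsy, and any shortfall will be reported. Fibres will be outlined from the laminin image, and content will be calculated under uniform thresholds as 100 × stained area / fibre area. Values will be averaged by type within each participant. A mixed model will include fibre type as a fixed effect and participant as a random effect, with pairwise differences and confidence intervals used to establish the order.

Percentages will be identified as Oil Red O measurements, because absolute values vary with the dye. The study will proceed with Oil Red O as its sole lipid stain.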